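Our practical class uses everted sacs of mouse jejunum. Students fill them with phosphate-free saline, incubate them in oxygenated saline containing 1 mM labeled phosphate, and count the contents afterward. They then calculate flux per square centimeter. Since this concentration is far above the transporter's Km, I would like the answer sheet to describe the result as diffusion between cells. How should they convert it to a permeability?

First have them prepare matched sacs with 1 mM labeled phosphate inside and phosphate-free saline outside. Saturation puts a ceiling on carrier transport, but diffusion may lie well below that ceiling. Compare initial fluxes per area, and call uptake passive only if inward and outward rates match. Otherwise, inward minus outward estimates the active part, and outward flux divided by donor concentration estimates permeability. Sacs are unclamped, so check that the voltage across the wall is negligible. Leaky ties or secretion will make the estimate too high.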